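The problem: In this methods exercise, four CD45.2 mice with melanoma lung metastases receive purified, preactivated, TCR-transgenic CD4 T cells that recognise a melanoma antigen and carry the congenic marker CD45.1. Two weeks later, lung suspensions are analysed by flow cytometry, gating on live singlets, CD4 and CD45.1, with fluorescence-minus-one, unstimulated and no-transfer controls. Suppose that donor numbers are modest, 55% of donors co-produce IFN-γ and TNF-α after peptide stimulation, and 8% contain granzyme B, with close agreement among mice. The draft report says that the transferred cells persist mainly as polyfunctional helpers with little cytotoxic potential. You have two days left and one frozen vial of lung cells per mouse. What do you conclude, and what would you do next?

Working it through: Let's trace how a cytotoxic donor cell would get into that 8%. It has to come out of the lung, survive processing, keep its granzyme and stain for both CD45.1 and CD4. Could it remain a killer and fail one of those steps?

Peptide stimulation could empty its granules, but we have unstimulated samples, so that should already be visible. Digestion could leave behind cells buried in nodules. That limits us to describing recovered cells, though nothing here suggests selective loss, and another vial of the same suspension couldn't test it. Host cells might leak into the donor gate, but the no-transfer control covers that.

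The CD4 requirement is harder to dismiss. CD45.1 records where a cell came from, whereas CD4 records what it expresses today, and these preactivated cells have spent two weeks in mice bearing their antigen. I know as background that stimulated CD4 cells can lower CD4, and that some acquire CD8 along with a cytotoxic programme. A few CD8 cells surviving purification could also have expanded. Either way, the gate might discard precisely the donors most likely to contain granzyme B. None of our controls would reveal that when viewed through the same gate, and all four mice would agree because they share the bias. Modest donor numbers fit this possibility, although poor persistence explains them equally well.

Fortunately, any excluded events are still in the files. Today I would regate live singlets on CD45.1 alone, using the no-transfer sample for background, and compare numbers, granzyme B and cytokines across CD4-high, CD4-low and CD4-negative donors. If a real population appears outside the old gate, I would thaw the vials tomorrow and stain without stimulation for CD45.1, CD45.2, CD3, CD4, CD8α, CD8β, the transgenic receptor and granzyme B. Otherwise, they can stay frozen.

I'm confident that the recovered donors still expressing CD4 are often polyfunctional and seldom contain granzyme B. A hidden cytotoxic population is only a risk, but I would hold the sentence about the transferred cells as a whole until we have regated.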